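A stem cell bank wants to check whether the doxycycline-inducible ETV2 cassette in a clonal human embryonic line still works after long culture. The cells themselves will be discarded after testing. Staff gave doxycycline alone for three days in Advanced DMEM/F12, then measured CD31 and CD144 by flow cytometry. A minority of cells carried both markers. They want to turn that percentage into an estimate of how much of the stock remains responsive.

Calling the negative cells unresponsive could condemn a good stock. The measured fraction is E ÷ (E + U), where E counts surviving double-positive cells and U counts all other survivors. Medium affects this ratio: insulin-containing Advanced DMEM/F12 can give roughly one third even with a working cassette. So retest in plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, changed daily for 72 hours. Because numbers fall, start nearly confluent, at about 2 million per six-well well. Over 95% supports a working cassette, but describes only survivors. Clones vary, so include early-passage cells alongside.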